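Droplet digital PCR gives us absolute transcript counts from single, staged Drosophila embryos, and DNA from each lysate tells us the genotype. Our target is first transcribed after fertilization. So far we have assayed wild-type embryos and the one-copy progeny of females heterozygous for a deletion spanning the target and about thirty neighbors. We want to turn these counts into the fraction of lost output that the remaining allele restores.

Bring the deletion in through males, use mothers of the control genotype, and run the existing cross in parallel. To see why, let each allele normally yield a transcripts. Controls contain 2a, and a lone allele restoring a fraction c yields a(1 + c). Their ratio R therefore gives c = 2R − 1. However, eggs made by deletion carriers may scale even zygotic output by an unknown factor m, so R becomes m(1 + c)/2. A modest boost then mimics full restoration, however exact the counting. Matching mothers removes m, so take c from that cross and report the other direction beside it.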